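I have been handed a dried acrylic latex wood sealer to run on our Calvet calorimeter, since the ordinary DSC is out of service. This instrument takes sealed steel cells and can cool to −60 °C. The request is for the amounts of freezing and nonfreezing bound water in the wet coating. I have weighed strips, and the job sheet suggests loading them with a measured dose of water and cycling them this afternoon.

A different cell will not get water into the polymer any faster. If I run today, I could miss the freezing bound peak and up to about half the bound water, even with cycling. I will therefore keep the strips in excess deionized water for a week, weighing spares daily, and only then load and scan them. If their mass is still rising, I will quote the soak time with the result. A long, hot hold might be quicker, but that is unproven, so I would first have to check it against week-soaked strips.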